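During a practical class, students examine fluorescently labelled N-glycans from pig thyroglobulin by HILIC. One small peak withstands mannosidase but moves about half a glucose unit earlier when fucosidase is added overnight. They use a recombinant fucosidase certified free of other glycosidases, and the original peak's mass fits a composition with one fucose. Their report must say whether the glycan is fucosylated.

**1. What is the usual reading, and when is it flawed?**

A peak lost on adding fucosidase is called fucosylated. That can mislead with bovine kidney enzyme, whose trace glucosaminidase may uncap fucose-free glycans overnight for mannosidase to trim. Such losses need a separate glucosaminidase digest and a mass check.

**2. Does that concern apply to this class?**

It does not. Their recombinant enzyme lacks the side activity, and the mass independently shows fucose.

**3. What should they report?**

They should call the glycan fucosylated and quantify it from the undigested trace, without further digests.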